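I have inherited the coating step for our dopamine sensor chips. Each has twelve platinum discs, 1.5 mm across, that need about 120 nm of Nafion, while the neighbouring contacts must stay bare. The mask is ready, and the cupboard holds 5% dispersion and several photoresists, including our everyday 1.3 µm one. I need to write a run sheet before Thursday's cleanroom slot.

My instinct is to use the everyday resist, since it is eleven times the film. But what does the wall actually meet? It meets liquid. Diluted with five parts isopropanol, the stock is roughly 0.3% solids by volume, and 120 nm divided by 0.003 is 40 µm. My little step would be underneath until drying was nearly over, so I could get one skin that drags the discs' coatings off during stripping.

I will pattern 18 µm of AZ 4620 instead, so that each disc can dry in its own well. Then I will spin the diluted mixture at 900 rpm for five seconds and give it 20 minutes in the convection oven at 120 °C.

A spare chip goes first, to find a solvent, soak and agitation that remove the baked resist. I will measure thickness on the discs, look for rims, and count losses and bridges. If I see bridging, I will deposit less before touching the wall height.

Thinner resist might work, as this advice rests on one laboratory's practice, but the dry ratio gives me no reason to trust it.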